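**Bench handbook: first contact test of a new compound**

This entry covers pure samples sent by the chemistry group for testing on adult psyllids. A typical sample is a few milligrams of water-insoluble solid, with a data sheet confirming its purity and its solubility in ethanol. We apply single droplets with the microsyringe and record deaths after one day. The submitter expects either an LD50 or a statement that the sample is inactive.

These samples lack the adjuvants found in formulated products. Even when fully dissolved, they can give false negatives in ethanol alone.

1. Prepare 0.01% Tween-80 by making 100 µL of a 1% ethanolic stock up to 10 mL with ethanol. This step matters most, since surfactant can turn apparent inactivity into clear toxicity.
2. Dissolve the sample at 1.5 mg/mL and make four threefold dilutions, all in this vehicle, so only the dose varies.
3. Put 200 nL on each chilled abdomen. Use about ten adults per dose in each of three cohorts to capture variation between batches.
4. Give controls the Tween vehicle to verify tolerance. Fewer than 10% should die.
5. Correct 24-hour mortality for control deaths and fit the curve. Name the vehicle, because the LD50 depends on it.
6. Before reporting inactivity, compare matched doses with and without Tween, each with its own control, because the benefit has been shown for few compounds.
7. Change solvent or increase the dose only if both fail, since doing so earlier may waste scarce sample.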